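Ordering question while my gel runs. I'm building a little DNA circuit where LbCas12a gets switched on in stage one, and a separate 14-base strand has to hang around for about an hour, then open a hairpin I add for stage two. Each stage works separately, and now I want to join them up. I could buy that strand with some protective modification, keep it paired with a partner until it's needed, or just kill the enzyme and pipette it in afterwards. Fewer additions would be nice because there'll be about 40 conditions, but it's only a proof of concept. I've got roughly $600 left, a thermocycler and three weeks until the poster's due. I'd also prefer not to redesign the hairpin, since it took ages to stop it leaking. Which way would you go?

I'd kill the enzyme and add the strand afterwards. Active Cas12a could also cut your hairpin's loop or toehold, so this protects both without a new order.

1. Run stage one in PCR strips, heat to 75 °C for ten minutes with the heated lid on, then cool to your stage two temperature.

2. Add the separately folded hairpin and read a baseline for five minutes to check for leak.

3. Add the 14-mer with a multichannel pipette, which takes only five transfers for 40 conditions. Don't premix it with the hairpin, or it will open early.

First try a few tubes. Add fresh Cas12a reporter to heated mix to confirm the enzyme is dead, and test the hairpin in that mix with and without the 14-mer, since different magnesium levels could bring the leak back.

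If heating disrupts something stage two needs, try proteinase K for 15 to 30 minutes at 37 °C instead. If the strand must be present throughout for the poster's claim, get a quote now for locked nucleic acid (LNA) at every position, since LbCas12a can still cut fully 2′-O-methyl or phosphorothioate strands. Protection varies between labs and LNA binds much more tightly, so check its survival on a gel and retest hairpin opening, keeping the kill step. I'd skip the partner strand, because releasing it gives you another reaction to debug in three weeks.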